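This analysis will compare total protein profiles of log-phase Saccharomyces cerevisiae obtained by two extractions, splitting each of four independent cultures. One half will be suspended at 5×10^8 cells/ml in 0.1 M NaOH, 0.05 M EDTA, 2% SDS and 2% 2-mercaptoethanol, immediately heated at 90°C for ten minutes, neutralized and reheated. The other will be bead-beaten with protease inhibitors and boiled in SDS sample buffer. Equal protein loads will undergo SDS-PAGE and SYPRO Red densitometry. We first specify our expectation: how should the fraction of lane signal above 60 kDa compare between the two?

We expect the fraction of signal above 60 kDa to be about the same with both extractions, with at most modest differences from the recovery of particular proteins.

Hot alkali could in principle cleave proteins, which would deplete large ones first and shift signal down the lane. This mixture, however, is much milder than 0.1 M NaOH alone. Mercaptoethanol at 2% is roughly 0.28 M, with a pKa near 9.6, so it exceeds the hydroxide and, together with EDTA and the cells, buffers the solution to roughly pH 9 to 10. Ten minutes at 90°C under those conditions breaks too few peptide bonds to reshape the profile, and the second heating follows neutralization. Immediate heating in SDS also inactivates yeast proteases rapidly, doing the job that inhibitors do during bead-beating.

We will divide background-corrected signal above 60 kDa by whole-lane signal and report the paired alkaline-to-bead ratio across the four cultures, with its confidence interval. A ratio near 1 with matching sharp bands will be read as equivalent size representation.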